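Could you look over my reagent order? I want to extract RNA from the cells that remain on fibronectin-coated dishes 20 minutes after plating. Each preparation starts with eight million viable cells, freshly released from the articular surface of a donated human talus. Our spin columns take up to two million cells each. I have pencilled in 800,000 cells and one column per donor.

Order one column per donor, as you intended. An estimate like yours becomes unsafe with human septal digests, where roughly half the cells may bind and yet, after culture, look much like unselected cells in markers and growth. Yours come from a joint surface, so the ordinary articular rate of about a tenth applies.

Eight million × 0.10 is 800,000 cells, comfortably within column capacity. Plate, rinse and extract as normal. Attachment figures are mixed across labs, so count a few fields in your first dish before adding lysis buffer.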